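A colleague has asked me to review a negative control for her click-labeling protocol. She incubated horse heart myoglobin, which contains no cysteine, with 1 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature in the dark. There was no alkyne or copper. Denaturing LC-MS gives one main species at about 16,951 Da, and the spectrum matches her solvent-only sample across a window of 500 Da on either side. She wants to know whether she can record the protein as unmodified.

Covalent modification normally shows up as a shift in intact mass, and which shifts are plausible depends on the groups the protein offers. With a millimolar aryl-type azide, the group I think about is a reactive free thiol. It can attack the azide within an hour at room temperature, even without copper or alkyne, giving a sulfenamide at the azide mass minus 28.01 Da and a sulfur-loss signal at −32.06 Da.

Horse myoglobin has no cysteine, so that route is closed. Its methionines are thioethers and supply no thiol. The incubation was also dark, which leaves no reason to expect photolabeling.

I can therefore read this in the usual way. The observed mass agrees with the globin chain after it has released its heme under denaturing conditions, and the treated sample matches the solvent control. Thiol blocking would have nothing to block, and there is no extra peak to investigate by adjusting the source.

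I will tell her to record no detectable covalent modification of myoglobin under these conditions and to carry on with her protocol.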